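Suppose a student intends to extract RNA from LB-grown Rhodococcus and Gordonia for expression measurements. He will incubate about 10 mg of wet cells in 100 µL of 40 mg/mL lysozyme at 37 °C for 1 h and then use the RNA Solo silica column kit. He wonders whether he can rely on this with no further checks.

**1. Can he count on recovering RNA?**

Yes. In these genera the procedure gives visible 23S and 16S bands nearly every time, generally without added detergent. It is a better choice than steel-bead beating, which mostly fails, or lysozyme with TRIzol LS, which fails in at least one strain. Tween 80 and saline washes, with SDS at lysis, are for oil-grown cells.

**2. Can he assume that the RNA is intact?**

No. Although the ratio of 23S to 16S is typically close to 1.5, some preparations fall below 1. That points to degradation without confirming it, and he will only see it by examining each sample.

**3. Can he use the RNA for RT-qPCR?**

With SDS in the lysis, it does support RT-qPCR of a strongly induced gene, though that evidence may extend to only one strain. It remains open whether transcript abundance changes during the hour of digestion. He should adopt the extraction, run every preparation on a gel, treat with DNase and test his assay alongside reactions that omit reverse transcriptase.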